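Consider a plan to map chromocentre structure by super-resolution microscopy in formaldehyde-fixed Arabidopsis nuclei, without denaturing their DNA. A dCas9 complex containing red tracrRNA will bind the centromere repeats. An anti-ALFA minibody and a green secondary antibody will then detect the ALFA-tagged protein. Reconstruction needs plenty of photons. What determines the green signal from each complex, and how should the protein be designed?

Each bound complex contributes one labelled tracrRNA, so background-corrected red is roughly R = aN, where N counts complexes and a is a constant. Green is roughly G = bNm, where m counts minibodies per complex and b is another constant. Thus G/R follows m.

One might expect crowding to cap m early and linkers to relieve it. Yet G/R rises almost proportionally from three to twelve tags, and GGGGS linkers add nothing measurable to six N-terminal tags. So build six tags onto each terminus, retaining linkers because omitting them there is unproven. Expect twice the ratio of three per terminus. Do not extrapolate to twelve per terminus, which seems worse on visual inspection alone, for reasons still open.

Why does the signal keep rising? Most likely, longer arrays simply hold more minibodies, each recruiting secondary antibody.

Since a falling R can also inflate the ratio, record both colours and background separately, using equimolar proteins, equal exposures and a no-guide control. Choose six per terminus if G roughly doubles over three per terminus while R and background remain stable.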